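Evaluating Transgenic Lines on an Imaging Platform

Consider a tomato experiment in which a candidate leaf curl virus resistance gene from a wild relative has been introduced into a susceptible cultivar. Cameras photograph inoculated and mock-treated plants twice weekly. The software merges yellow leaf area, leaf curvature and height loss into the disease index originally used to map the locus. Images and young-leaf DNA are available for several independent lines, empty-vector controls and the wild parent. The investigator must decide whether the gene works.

Begin by exporting color, curvature and height as three separate measurements. A lone gene may supply only part of the wild parent's protection. It can lower viral load by an order of magnitude and relieve one symptom while another remains near control levels. The persistent symptom then keeps the index high, however precise the cameras are.

Express each measurement relative to mocks of the same line, and neither add the measurements nor take the worst. Compare each line with the infected empty-vector controls, trait by trait, using Mann–Whitney tests corrected for multiple comparisons. Examine early and late dates, since differences can fade. Next, measure viral DNA by qPCR and divide control load by line load to obtain the fold reduction.

The gene confers resistance if independent lines reproducibly carry less virus and improve in at least one trait. They need not resemble the wild parent, and remaining symptoms are reported as incomplete protection. Evidence for such uneven responses is limited, so plot each trait against load to learn which one responds in your material.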